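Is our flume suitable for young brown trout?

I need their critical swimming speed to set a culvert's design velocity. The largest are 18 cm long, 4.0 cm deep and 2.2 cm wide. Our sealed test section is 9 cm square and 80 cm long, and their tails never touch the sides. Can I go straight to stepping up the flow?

Get a wider section first. Your fish's cross-section, A = π × depth × width / 4, is 6.9 cm², nearly 9% of the channel. Despite tail clearance and the usual 10% allowance, such confinement alters flow and gait and can lower the result by a fifth or more. The standard blockage correction recovers little of that.

Make the side √(A/0.02), rounded up to 19 cm, for 2% blockage. Failing that, 12 cm stays under 5%. That ceiling is unproven and borrowed from another species, so check it with size-matched trout near 2%.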